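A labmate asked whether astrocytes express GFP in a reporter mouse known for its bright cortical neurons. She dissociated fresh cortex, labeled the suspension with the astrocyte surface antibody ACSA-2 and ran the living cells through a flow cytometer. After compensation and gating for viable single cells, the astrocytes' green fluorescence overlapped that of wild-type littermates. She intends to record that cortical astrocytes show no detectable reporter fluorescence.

Her reading stands. Astrocytes can appear falsely negative when anti-GFP is applied to aldehyde-fixed sections, probably through epitope masking. Those sections warrant heating before blocking (0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes) and comparison with unheated neighbors. She measured native fluorescence in living cells, however, so fixation cannot have hidden anything. She should set the GFP gate on wild-type astrocytes, divide GFP-positive astrocytes by all viable ACSA-2-positive single cells for each mouse, and report the result as planned.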